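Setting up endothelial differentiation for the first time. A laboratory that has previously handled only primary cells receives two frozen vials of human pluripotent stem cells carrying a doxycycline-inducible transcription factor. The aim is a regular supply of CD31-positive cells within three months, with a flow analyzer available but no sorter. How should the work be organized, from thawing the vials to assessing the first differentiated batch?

Bank the cells first, then follow the supplier's differentiation protocol unchanged. Three months is realistic without a sorter.

1. Before thawing, obtain the protocol, maintenance medium and selection conditions, and arrange hands-on training. Unlike most primary cells, these need daily attention.
2. In week 1, thaw one vial into the supplier's system, or onto Matrigel in mTeSR Plus if none is specified, with 10 µM Y-27632 for 24 hours. Keep the second in reserve.
3. During weeks 2 to 4, passage with 0.5 mM EDTA at 70 to 80% confluence, about 1:6 to 1:10. If the factor is SOX17, use E8 for about three passages before banking, since it can give purer conversion than mTeSR. The gain may vary by line, so keep some cells in the original medium to compare in the pilot. Freeze ten master vials, then twenty working vials.
4. By week 6, check thaw recovery, mycoplasma, karyotype and pluripotency markers.
5. In weeks 6 to 8, pilot three seeding densities with a no-doxycycline control. For ETV2, a typical start is 15,000 to 30,000 cells/cm², two days of 6 µM CHIR99021, then four days of 1 µg/mL doxycycline with 50 ng/mL VEGF.
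6. Measure CD31, CD144 and viability by flow, using primary endothelial cells as a positive control. Above 70% double-positive is a good start. Record yield, and confirm junctional VE-cadherin and acetylated LDL uptake after replating.

If purity falls short, CD31 magnetic beads usually bring it above 90%. Spend the last month repeating the best condition three times and freezing the product, so that one failed run never interrupts supply.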